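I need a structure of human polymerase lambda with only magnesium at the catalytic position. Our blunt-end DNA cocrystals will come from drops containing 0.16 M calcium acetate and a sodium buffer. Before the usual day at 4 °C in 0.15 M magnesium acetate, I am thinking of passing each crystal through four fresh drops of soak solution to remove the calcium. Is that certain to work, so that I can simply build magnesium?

No. Washing is a sensible first attempt, but it is not a proven cure.

With the soak alone, calcium can remain the predominant ion at site A, and a magnesium label would then misrepresent your active site. This is known from occupancy refinement in only one crystal form, and the cause is open. Calcium may be released slowly, or traces in solution may rebind preferentially, so I can't promise what four transfers will achieve.

Do the washes, then examine A regardless of how convincing site B or the product looks, because neither reports on it. Fit a mixed calcium/magnesium site alongside sodium-only and magnesium-only alternatives, and compare their difference maps, B-factors and lightly restrained bond lengths. For a close call, use anomalous data good enough to reveal sulfur or phosphorus.

If calcium is still present, try growing without it and repeat the check, watching also for sodium or a vacancy. Call the site magnesium only when its oxygen contacts are close to 2.1 Å and magnesium accounts for the density.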